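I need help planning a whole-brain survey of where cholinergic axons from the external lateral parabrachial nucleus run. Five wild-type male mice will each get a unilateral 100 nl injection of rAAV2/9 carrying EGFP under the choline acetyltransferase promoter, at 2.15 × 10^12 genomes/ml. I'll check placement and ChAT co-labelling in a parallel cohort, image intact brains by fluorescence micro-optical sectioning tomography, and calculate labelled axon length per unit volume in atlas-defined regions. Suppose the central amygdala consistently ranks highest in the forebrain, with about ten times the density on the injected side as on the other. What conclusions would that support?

The virus and promoter determine whose axons are counted. A short ChAT promoter can express in non-cholinergic cells, and neighbouring parabrachial neurons also project to the amygdala. This would matter if those cells formed a substantial share of the label, but the parallel cohort tests that directly. Good co-labelling and confined placement would make it an unlikely explanation, and the whole-brain images can reveal stray labelled cell bodies elsewhere.

Fixation, dehydration and resin embedding can shrink tissue and dim EGFP, losing fine branches and altering absolute density. Both hemispheres undergo the same processing, however, so this could hardly create a tenfold difference that follows the injection side in five mice.

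EGFP also fills passing axons along with terminals. Passing fibres would have to supply most of the measured length to explain the ranking, which is unlikely in a well-established terminal field of the external lateral parabrachial nucleus. Branching, varicose arbors would distinguish innervation from smooth bundles. In any case, passing fibres are valid data for a survey of where axons run.

Provided the planned checks are satisfactory, the result supports a strong, predominantly ipsilateral projection from these cholinergic neurons to the central amygdala, which is their densest forebrain field in male mice. The tenfold ratio is approximate because its denominator is small. The result would not show that the amygdala receives the greatest total axon length, or establish functional synapses or acetylcholine release, which require synaptic labelling or recordings.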